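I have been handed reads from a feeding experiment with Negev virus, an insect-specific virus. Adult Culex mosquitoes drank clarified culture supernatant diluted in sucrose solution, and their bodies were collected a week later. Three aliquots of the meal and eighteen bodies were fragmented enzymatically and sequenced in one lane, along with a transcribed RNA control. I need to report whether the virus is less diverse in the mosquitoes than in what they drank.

Can I take the meal as my baseline? I would hesitate if its RNA had come out of blood, where guanine probably oxidizes and can yield rare, false G>U calls that inflate input diversity. That would call for comparing all twelve substitution types between meals and bodies first. But these mosquitoes drank supernatant in sucrose, so that source of damage is absent.

I will proceed as usual, calling variants at matched depth, setting the error floor from the RNA control, and comparing nucleotide diversity in the bodies with that in the meal.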